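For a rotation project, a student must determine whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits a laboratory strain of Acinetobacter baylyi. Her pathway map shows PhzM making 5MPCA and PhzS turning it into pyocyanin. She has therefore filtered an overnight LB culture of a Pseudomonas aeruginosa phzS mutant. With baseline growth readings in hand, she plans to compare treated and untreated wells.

A blocked pathway does not guarantee an accumulated intermediate, and phzS mutant supernatant can lack appreciable 5MPCA.

Question 1. What could her planned comparison establish?

It would say little about 5MPCA. Normal growth might mean none was delivered, while poor growth might come from other secreted compounds. Results across labs are inconsistent, so she should test any filtrate by positive-mode LC-MS at m/z 239.0815.

Question 2. How should she obtain active material?

She should transform E. coli K-12 with a plasmid expressing phzA-G, phzM and phzS frameshifted late, at nucleotide 998. She should grow it overnight in shaken LB at 30 °C, maintaining selection for yield if Acinetobacter tolerates the drug. After centrifuging and filtering, she should add dithiothreitol to 5 mM just before use, because reduction raises activity.

Question 3. What makes the assay interpretable?

She needs good aeration and twofold dilutions beginning at full strength. Empty-vector, phzA-G-only and intact-pathway controls must match in dilution, antibiotic and reductant, and dithiothreitol needs its own titration. Extra inhibition then belongs to 5MPCA plus its red derivatives.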